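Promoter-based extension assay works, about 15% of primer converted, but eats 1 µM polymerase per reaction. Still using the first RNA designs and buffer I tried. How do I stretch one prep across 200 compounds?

Spend about 30 reactions optimising, then shrink the volume. Needing 1 µM suggests that most of the polymerase isn't productively engaged, and a five to tenfold saving is a reasonable target. Test these at 200 nM enzyme, in order:

- Start with the RNA, since complementary promoter strands can pair instead of loading. Preincubate with the 5′ strand if your polymerase uses one, then compare two or three template and primer designs, including one with weaker distal pairing. If the primer pairs with just the template's 3′ tip, compare overlaps of two and three bases in your full NTP mix, since an extra pair can seat it poorly in some polymerases.
- Vary the buffer, trying 50, 100 and 150 mM final salt, pH 7 to 8, and 5 mM magnesium with or without 0.5 to 1 mM manganese. Manganese can shift inhibitor potency, so confirm hits without it.
- Limit surface losses with low-binding plastic, 0.1 mg/mL BSA and 0.01% Tween 20.

Combine the winners, titrate enzyme downwards, and choose a time in the linear range. Conversion of 5 to 10% is enough with a clean background.

At 5 µL and 100 nM, 500 reactions use 250 pmol, the same as 25 reactions of 10 µL at your present concentration. That covers duplicates at 10 to 20 µM compound, controls and some retesting. Check DMSO tolerance first, and freeze single-use enzyme aliquots.

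If activity won't improve, use a radiolabel for sensitivity, or screen pools of four and retest the members of positive pools.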